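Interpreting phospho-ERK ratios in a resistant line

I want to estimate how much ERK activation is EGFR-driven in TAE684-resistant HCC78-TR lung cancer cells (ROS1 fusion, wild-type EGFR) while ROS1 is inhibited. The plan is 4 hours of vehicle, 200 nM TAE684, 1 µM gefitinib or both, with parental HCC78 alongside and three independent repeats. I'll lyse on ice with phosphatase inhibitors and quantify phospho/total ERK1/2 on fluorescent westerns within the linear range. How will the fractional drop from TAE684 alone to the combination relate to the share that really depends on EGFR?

Both conditions contain the same TAE684, so their difference reflects what gefitinib removes while ROS1 is inhibited. Gefitinib at 1 µM should block most wild-type EGFR signalling with reasonable selectivity, and ERK phosphorylation turns over within minutes. Could feedback restore the signal and hide some dependence? Relief of negative feedback can begin within hours, but a large rebound would need another receptor to take over, and nothing here points to one. Four hours also leaves little time for cell loss or extensive rewiring. The fractional drop, calculated within each repeat as 1 − (combination ratio ÷ TAE684-alone ratio), should therefore approximate the share of ERK activation that depends on EGFR under ROS1 inhibition.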